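Read hastily, a current recording from airway epithelium suggests that S0859 is slow to start blocking bicarbonate uptake. In fact the drug also triggers a fleeting current in the opposite sense, probably through chloride channels, which conceals the early inhibition.

An unintended action can equally enlarge an effect. BAPTA-AM, which binds calcium, seems to reveal a strong calcium requirement peculiar to the removal of damaged mitochondria. Yet the usual dose also halts the general recycling pathway that digests them. Neither experiment isolates the process that the drug was chosen for.

**Worked case**

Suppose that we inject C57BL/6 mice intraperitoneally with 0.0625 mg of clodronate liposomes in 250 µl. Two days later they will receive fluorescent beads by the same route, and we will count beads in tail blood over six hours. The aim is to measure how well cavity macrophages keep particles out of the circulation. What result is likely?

Once more, two processes govern the reading, and a treatment that alters both will merge them. Cavity macrophages limit the entry of beads into blood, while the liver's Kupffer cells remove those that arrive. Liposomes travel the same road as the beads. Blood counts should therefore rise by more than cavity depletion explains, an overestimate like that with BAPTA-AM.

Although this small dose eliminates resident cavity macrophages without overt neutrophilia, it also removes most Kupffer cells within 24 hours and appears to thin the omental population. Nor does the disturbance simply fade like the airway current. The liver restocks with monocyte-derived cells that initially lack TIM4, so a normal count can describe a different population.

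Examine lavage, liver and omentum at 24 hours and at the bead test, reporting totals and TIM4-positive fractions. Delay that test so that some depleted mice can receive 100,000–200,000 congenic cavity macrophages on day eight. Verify where these settle, and judge their contribution against depleted mice given no cells.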